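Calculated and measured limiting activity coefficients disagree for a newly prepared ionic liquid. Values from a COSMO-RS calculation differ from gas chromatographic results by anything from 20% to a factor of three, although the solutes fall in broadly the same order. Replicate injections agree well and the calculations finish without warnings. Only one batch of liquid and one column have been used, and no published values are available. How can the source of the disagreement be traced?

My best bet is model error, since a factor of three is not unusual for COSMO-RS with ionic liquids. However, replicates cannot reveal column bias, so start by plotting ln(calculated/measured) by solute family.

A constant offset suggests the wrong stationary phase mass, a flow error or, near a factor of two, mismatched mole fraction conventions. Low measured values for alkanes suggest interfacial adsorption. Other family-specific deviations point to the model or to impurities, so check water and halide. Also rerun at BP-SVP-AM1, TZVP and TZVPD-FINE, since their biases differ. In diethyl phosphates, the cheap BP-SVP-AM1 can be closest for hydrocarbons and FINE for alcohols, but this doesn't hold everywhere, so check each family.

The most useful experiment is a second column at a different loading. If retention per gram of liquid changes, extrapolate against reciprocal loading to remove adsorption. Then measure and calculate a well-documented ionic liquid to test both methods. If the measurements hold up, ideally with a second batch or headspace check, trust them.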